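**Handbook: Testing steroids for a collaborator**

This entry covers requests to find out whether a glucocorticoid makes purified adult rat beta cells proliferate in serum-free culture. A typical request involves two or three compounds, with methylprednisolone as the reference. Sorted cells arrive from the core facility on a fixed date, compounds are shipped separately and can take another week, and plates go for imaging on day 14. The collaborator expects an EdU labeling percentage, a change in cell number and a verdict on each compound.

1. **Have every compound in hand before booking the sort.** Dosing must begin by day 3 after seeding. Cells held while a parcel arrives can lose their glucocorticoid response by day 6, and a viability stain will give no warning.

2. **Plate on 804G matrix on day 0.** Use Ham's F10 with 10 mM glucose, 2 mM glutamine, 0.5% lipid-rich albumin and 50 µM IBMX. The IBMX helps the cells survive.

3. **Count baseline live cells and dose on day 1.** Include vehicle and 0.1–1 µM 6α-methylprednisolone. Write the culture age on the plate record, because any negative verdict depends on it.

4. **Refresh medium and compounds every three days until imaging.** Uninterrupted treatment recruits cells for around two weeks, so nothing is gained by saving the drug for the final days.

5. **Supply 10 µM EdU on days 11–14.** In shorter runs, keep the 72-hour pulse and begin it at least two days after dosing. The first responders reach S phase only at about 72 hours.

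6. **Count entire parallel wells with Hoechst and propidium iodide.** Divide live counts by vehicle and, separately, by baseline, because increased labeling does not guarantee additional cells. The reference should give roughly 1.5-fold.

7. **Read the first-dose date before issuing a negative verdict.** If it was late, state the day and call the result inconclusive owing to possible loss of responsiveness. Neither added replicates nor extended labeling can rescue it.

8. **Repeat late runs with day 1 and delayed starts from the same preparations.** Match exposure and pulse lengths, and give each start an age-matched vehicle. Success with the early start alone identifies timing as the cause. Failure of both calls for checks of dose, glucose and EdU detection.

The deadline has limited supporting evidence, and days 4 and 5 are untested. Compare start days before extending it to intact islets, human cells, other media or other mitogens.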